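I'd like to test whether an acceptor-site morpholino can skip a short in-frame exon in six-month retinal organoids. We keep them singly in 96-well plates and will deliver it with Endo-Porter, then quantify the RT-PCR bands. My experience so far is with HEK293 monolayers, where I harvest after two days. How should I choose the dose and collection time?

Your sense of timing comes from fast-responding cells, and on their clock a gradual effect is indistinguishable from none. Some bone ceramics show this well: they spare red cells in an hour's test but burst many over a day. A two-day harvest would similarly hide most of what your oligo can do, and you might discard it.

In mature retinal organoids, skipping can keep increasing for a month. The evidence is narrow, but expect around a third of transcripts at week four from one 10 µM dose, or more than half with weekly dosing. Try both, with age-matched control oligos, collecting weekly. If early bands are faint, keep going at 10 µM, as toxicity climbs from 25 µM.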